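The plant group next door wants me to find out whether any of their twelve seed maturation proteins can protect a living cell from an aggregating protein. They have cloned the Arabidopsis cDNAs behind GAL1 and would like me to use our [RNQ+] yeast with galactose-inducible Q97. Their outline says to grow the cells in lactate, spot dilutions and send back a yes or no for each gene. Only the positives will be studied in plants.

A false negative would end work on a gene, and this outline invites one. Galactose starts both proteins together, and strongly expressed Q97 aggregates within hours. Even Hsp104 can give only scattered colonies that way. What I most need is a night in liquid galactose before spotting, which probably lets protected cells lose Rnq1 seeds and grow out.

1. I'll make fresh transformants from one [RNQ+] stock, including empty vector and Hsp104. An old suppressor strain might already have lost its seeds.
2. I'll grow independent transformants in selective lactate at 30°C with matched histories, then move part of each into selective 2% galactose overnight. The rest will keep growing in lactate.
3. I'll equalize densities and spot tenfold dilutions of both sets on selective galactose and glucose. Preinduced glucose spots needn't match, since Q97 kills cells during preculture.
4. I'll call hits mainly from reproducible, uniform growth beyond the preinduced empty vector.
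5. I'll count isolated colonies in the direct set. If they recur with a cDNA but not with empty vector, they support suppression.
6. I'll retransform hits and verify Q97 expression, because preculture can also enrich unrelated escapers.
7. I'll compare Rnq1 in supernatant and pellet. I'll also express each hit without Q97 and compare soluble Rnq1 with empty vector after one and seven days. Seed loss would be a mechanism of suppression, but wouldn't show protection of cells that keep the prion.

The evidence behind this is qualitative and concerns a few yeast genes, so plant proteins may behave differently. Before running the panel, I'll pilot both routes with the controls, adjusting induction time until Hsp104 grows evenly and empty vector stays inhibited. I won't passage for days, since soluble Rnq1 can rise even in controls.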